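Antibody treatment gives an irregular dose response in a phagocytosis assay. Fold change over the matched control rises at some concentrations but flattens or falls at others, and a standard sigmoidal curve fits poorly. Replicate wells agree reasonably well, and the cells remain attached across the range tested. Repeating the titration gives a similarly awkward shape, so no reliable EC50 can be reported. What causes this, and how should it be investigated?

The likeliest cause is a real biphasic response, which a sigmoid cannot fit. Uptake rises as targets become coated, then falls as excess free antibody competes for Fc receptors or targets agglutinate into clumps too large to engulf. Precoat the targets, wash away unbound antibody, and compare with leaving it in. Recovery after washing points to free antibody, while clumping is visible in wells without phagocytes and calls for a lower target density.

Before running that, plot the raw antibody and control values separately. A concentration-matched control can have its own dose response, and dividing by a small or shifting value creates bumps. Control IgM, for example, can suppress microglial myelin uptake in long assays. Yours may not, so check it against wells with cells, targets and vehicle. If it shifts, report both curves relative to vehicle, and use the matched control to judge specificity.

If the curve zigzags, suspect a repeated dilution or plate position error, which replicates can share. Make independent dilutions, randomise positions, keep the buffer volume constant, and spin the stock to remove large aggregates.

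One plate with ten to twelve twofold dilutions, washed and unwashed, plus vehicle wells, should separate most of these. Read it early, before uptake saturates, and measure target binding in parallel. If the shape persists, report the peak effect and active concentration range instead of forcing an EC50.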